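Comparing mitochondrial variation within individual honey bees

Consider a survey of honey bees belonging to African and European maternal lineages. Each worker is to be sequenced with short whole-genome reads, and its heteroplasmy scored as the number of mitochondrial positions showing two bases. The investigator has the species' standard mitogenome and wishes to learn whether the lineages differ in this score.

Reference choice can create such a difference. In the donkey coding region, reads show far more mixed sites on the other clade's reference than on their own. For bees, treat this as an open risk. Assign lineages from a coding-region tree, then map a few workers from each to references from both, holding settings constant. The standard reference will serve if counts barely move. The sign of bias is that each group scores lower on its own reference. On seeing that pattern, remap every worker to its own lineage's sequence before scoring.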